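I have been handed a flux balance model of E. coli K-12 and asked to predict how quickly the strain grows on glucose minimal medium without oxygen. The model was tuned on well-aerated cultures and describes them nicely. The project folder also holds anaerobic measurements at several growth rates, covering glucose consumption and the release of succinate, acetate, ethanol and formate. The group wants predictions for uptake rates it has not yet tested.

Above all, I need to replace the ATP maintenance parameters. The total is J = NGAM + GAM × μ, with μ the growth rate, NGAM the constant cost and GAM the cost per unit of growth. In fast aerobic growth, J fits at about 70 mmol/gDW/h. Without oxygen it is about 20 and barely changes with μ.

Why won't it transfer? J is a residual that soaks up whatever ATP the model believes is made, and respiration is probably credited with too much. Fermentative yields are much better established. If I only shut off oxygen, I overcharge fast growth roughly threefold and could underpredict it by a third to a half. At slow growth the error shrinks and might reverse.

I'll tabulate the anaerobic rates, setting acetate, ethanol and formate aside. For each condition I'll close oxygen uptake, pin growth and succinate secretion to their measurements, and use measured biomass composition if we have it. Then I'll adjust J until minimum glucose uptake equals observed uptake.

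Next I'll regress J on μ with both coefficients free, since shrinking the old line would preserve its wrong shape. The intercept goes into the maintenance reaction's lower bound. The slope replaces GAM in the biomass reaction, where I must change ATP, water, ADP, phosphate and protons together and leave building-block ATP alone.

If the data prove unusable, I'll start with GAM near zero and NGAM near 20, and vary both. That already includes protein polymerization. I wouldn't trust it at low uptake, because maintenance alone would take about 8 mmol glucose/gDW/h.

Other labs report mixed results, so I'll check against the three reserved products. Fast-growth ATP production should also roughly match precursor costs plus four ATP per polymerized amino acid, about 35 mmol/gDW/h altogether. A large surplus would suggest inflated maintenance. A different substrate or growth limitation will mean fitting again.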